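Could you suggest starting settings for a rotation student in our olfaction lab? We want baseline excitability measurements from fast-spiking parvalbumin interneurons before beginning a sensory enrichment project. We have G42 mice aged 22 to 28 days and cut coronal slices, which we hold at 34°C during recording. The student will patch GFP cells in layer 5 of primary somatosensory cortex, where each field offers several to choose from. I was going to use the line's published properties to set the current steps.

Build the protocol around the published fast-spiking values, as you intended. Expect an input resistance of roughly 65 MΩ, a time constant near 4 ms, spike half-widths around 0.4 ms and maximum rates of about 200 Hz, with little adaptation.

Borrowing becomes risky when a line is taken outside the region where it was characterized, especially if its labeling there is sparse or displaced. In piriform cortex, for example, G42 marks slower, adapting cells with much higher resistance. Your student will be in well-labeled somatosensory neocortex, where G42 is established as a marker of fast-spiking parvalbumin cells. You therefore need no second mouse line or separate investigation of cell identity.

1. Choose healthy GFP somata in layer 5 and keep the bath at 34°C, since temperature affects spike width and firing rate.
2. Sample at about 50 kHz to resolve the narrow spikes. Balance the bridge, compensate pipette capacitance and monitor access resistance throughout.
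3. Calculate passive steps by dividing the desired voltage change by resistance. At 65 MΩ, −50 pA gives about −3 mV, so −50, −100 and −150 pA are suitable. Average several sweeps to measure resistance and time constant.
4. Depolarize in 50 pA increments until the cell fires, then use finer increments around that level. Rheobase will probably be several hundred picoamps. Treat the published figure as a rough guide and measure it in each cell.
5. Continue upward until the firing rate levels off. Record the maximum rate, the half-width and the ratio of last to first interspike interval, which should be only a little above one.
6. Fix your recording quality criteria now, and keep the same ages and settings for the enrichment experiment.

Report the cells as G42-labeled fast-spiking interneurons of layer 5. The student can begin with the mice you already have.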